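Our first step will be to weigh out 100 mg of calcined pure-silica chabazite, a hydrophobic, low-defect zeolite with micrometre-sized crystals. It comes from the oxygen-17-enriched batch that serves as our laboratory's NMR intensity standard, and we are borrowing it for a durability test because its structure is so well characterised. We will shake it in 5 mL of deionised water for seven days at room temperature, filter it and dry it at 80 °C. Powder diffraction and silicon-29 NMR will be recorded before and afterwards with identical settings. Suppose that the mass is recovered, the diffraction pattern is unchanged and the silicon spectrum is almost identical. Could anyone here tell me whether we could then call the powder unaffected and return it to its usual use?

The powder will meet water, a filter and an oven, and its usual job depends on how much oxygen-17 it still holds afterwards. Some silica could leave in solution, but even at the solubility of amorphous silica, roughly 100 mg per litre, your 5 mL would take only about half a milligram. Fines could be lost on the filter, but weighing would reveal that, and it would not change the signal per milligram. Retained water could inflate the mass, although a hydrophobic solid dried at 80 °C should hold little.

The oxygen itself can also leave. Water can open a silicon-oxygen-silicon bridge, which can then close again with the water's oxygen in place of the original. Your 100 mg contains about 3.3 millimoles of oxygen, while the water contains about 280 millimoles, only 0.04% of it oxygen-17. With that roughly eightyfold excess, almost any label that exchanges goes down the drain with the filtrate.

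Would your measurements notice? Replacing oxygen-17 with oxygen-16 changes the mass by about 3% even for complete loss from a fully labelled solid, and proportionally less for partial enrichment or exchange. X-rays see the same electrons, and every silicon keeps four oxygen neighbours, so its spectrum would barely change. All three checks could pass while the standard lost intensity.

The uncertainty is the rate. Hydrophobicity and few defects should slow exchange considerably, but zeolite frameworks can exchange oxygen at room temperature without losing crystallinity, and here nearly every oxygen borders a pore. I cannot say how much would go in a week, but a few per cent would bias later calibrations.

So no, you could call it structurally intact, but I am confident those results would not show that it remains a valid standard. Run the durability test on unenriched chabazite made the same way. If you must use the enriched powder, keep it apart from the stock until quantitative oxygen-17 NMR against an untreated portion has established its signal per milligram.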